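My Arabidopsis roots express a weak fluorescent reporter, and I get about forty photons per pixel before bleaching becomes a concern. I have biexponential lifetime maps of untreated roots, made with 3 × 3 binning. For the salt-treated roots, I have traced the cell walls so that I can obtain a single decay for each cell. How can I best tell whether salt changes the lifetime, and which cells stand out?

Trace the controls too. Whole-cell decays can fit longer than sparse bins, perhaps because their slow tails are better sampled, and this could imitate a salt response. In both groups, sum raw counts per cell and fit two exponentials by maximum likelihood, with a 300-photon minimum. Experience varies among labs, and brightness and algorithm can matter, so measure the offset by analyzing your controls both ways. Single-cell components remain unstable, so compare cells by phasor position: g = Σh(t)cos(2πft)/Σh(t) and s = Σh(t)sin(2πft)/Σh(t), for histogram h(t) and pulse frequency f.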